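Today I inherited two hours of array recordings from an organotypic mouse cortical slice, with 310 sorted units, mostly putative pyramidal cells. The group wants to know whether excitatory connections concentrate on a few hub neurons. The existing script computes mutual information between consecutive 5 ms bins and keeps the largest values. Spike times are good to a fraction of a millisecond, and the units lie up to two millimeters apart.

I can't count hubs until I know what those large values represent. A cell that predicts another's silence scores well too, and even pyramidal populations can fill the tail with such anticorrelated, largely unconnected pairs. My hubs could be built from them. Switching to transfer entropy would leave the same problem.

The priority is therefore the sign of n11·n00 − n10·n01, from counts of binary source and lagged target states. But at which lag? Across these distances delays probably vary, and a delay of two bins or more might make a real synapse look negative. My timing is good enough to rebin at 1 ms, scan lags, and sign each pair at its cross-correlation peak.

Then I'll plot information against correlation, note the negative fraction among the leaders, and drop the negative pairs without calling them inhibitory. Background correction comes afterward, as it should matter less if that fraction is high.

Scanning combined with signing and correction is unvalidated. I'll simulate a similar slice and count connections at 80% precision after each stage.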